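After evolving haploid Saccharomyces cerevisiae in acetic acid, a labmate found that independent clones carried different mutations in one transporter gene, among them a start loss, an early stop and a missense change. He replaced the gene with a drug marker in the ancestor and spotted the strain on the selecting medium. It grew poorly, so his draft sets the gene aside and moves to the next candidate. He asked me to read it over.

The draft drops the gene without testing any mutation that evolved. A start loss or early stop may preserve some activity, and cells with that activity can resist a stress that harms cells with none. Whether that happens here is unknown, but a sensitive deletion cannot exclude the gene.

He should build three strains from the ancestor, each with one observed nucleotide change at the native locus and the rest of the gene intact. Any marker must also go into the control. He should then spot tenfold dilutions beside the ancestor, evolved clones and his deletion, using the selection's acid concentration and pH, plus an unstressed plate. Another weak acid is no substitute. A reconstruction that grows like its evolved clone establishes sufficiency, whatever the deletion does.

For independent support, he can backcross an evolved clone and sequence pools of about twenty resistant and twenty sensitive spore clones. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked passengers sit near half.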